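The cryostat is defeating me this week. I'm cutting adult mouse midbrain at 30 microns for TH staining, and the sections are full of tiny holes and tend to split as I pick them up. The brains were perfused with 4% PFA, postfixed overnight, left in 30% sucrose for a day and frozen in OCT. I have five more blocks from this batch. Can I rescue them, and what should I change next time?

This sounds like ice crystal damage from slow freezing, probably worsened by incomplete sucrose infiltration. Existing holes are permanent, but the blocks may still give usable TH staining.

Test one first. Let it equilibrate for 30 minutes at about minus 18°C and use a fresh blade, since cold blocks and nicked edges both split sections. Lift sections into PBS with a brush for free-floating staining, or mount directly on charged slides if they disintegrate. Cracks parallel to the blade suggest cold, tears in a fixed position suggest a nick, and persistent round holes indicate ice.

If it still crumbles, thaw that block in cold sucrose, remove the OCT, leave it in fresh 30% sucrose for two days and refreeze quickly. This may improve handling. Stain a few sections before treating the others, as cell counts may be feasible even where fibre density is unreliable.

Next time, use 15% then 30% sucrose at 4°C until the brains sink, usually two to three days altogether. Trim to the midbrain, blot it, and freeze in minimal OCT in isopentane cooled to about minus 45°C. Store the blocks sealed at minus 80°C.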